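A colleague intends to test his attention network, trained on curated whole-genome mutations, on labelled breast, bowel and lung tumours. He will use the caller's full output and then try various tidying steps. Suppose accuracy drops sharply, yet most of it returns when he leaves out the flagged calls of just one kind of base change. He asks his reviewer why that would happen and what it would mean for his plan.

One sequencing artefact can cause most of the accuracy lost on unfiltered calls. The established case, for one attention network and whole-genome pipeline, is a false thymine-to-guanine change within guanine repeats. Excluding it closes about four-fifths of the gap to filtered accuracy while all other failed calls stay in.

Why one class matters so much is unsettled. A recurring error might push predictions consistently in one direction, an idea that has not been tested. Or that class might simply supply most of the false calls, with equally many scattered errors being just as damaging. He should not conclude that scattered errors are mild.

Tidying on the assumption of diffuse noise could miss the culprit. He should hold the model and tumours constant and compare unfiltered calls, fully filtered calls, and unfiltered calls lacking only the failed members of one class. The first candidate is the substitution and context most inflated over training data. A large recovery shows dominance but cannot choose between the explanations. He should then exclude those calls permanently and predict with all filters applied.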